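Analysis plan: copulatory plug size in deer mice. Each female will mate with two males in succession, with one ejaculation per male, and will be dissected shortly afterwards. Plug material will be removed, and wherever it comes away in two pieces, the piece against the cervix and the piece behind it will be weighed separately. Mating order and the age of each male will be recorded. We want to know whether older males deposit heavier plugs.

Two-piece plugs will be recorded by position and mass, but both males' individual plug masses will be entered as missing, and we will report the number excluded. In bank voles, a cleanly separated cervical piece can contain both males' material, so assignment by position credits part of the second male's plug to the first. How often this happens in deer mice is uncertain. We will therefore test the age effect using plugs from separate single matings, after resting each male for at least a week. Seminal vesicle mass will substitute only if it predicts those plug masses in our colony.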